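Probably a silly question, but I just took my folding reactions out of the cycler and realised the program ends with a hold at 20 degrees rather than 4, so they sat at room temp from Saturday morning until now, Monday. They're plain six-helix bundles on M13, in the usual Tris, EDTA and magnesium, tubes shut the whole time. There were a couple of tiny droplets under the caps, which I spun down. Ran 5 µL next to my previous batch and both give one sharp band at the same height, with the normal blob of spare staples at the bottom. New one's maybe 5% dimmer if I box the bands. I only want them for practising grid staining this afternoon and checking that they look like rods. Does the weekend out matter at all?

No, the weekend out doesn't matter, so go ahead and make your grids. Folded six-helix bundles are stable for days at 20 °C in that buffer, and a sharp band matching your previous batch is just what you want. A 5% difference is within ordinary loading and staining variation, and the droplets were only condensation.

For this afternoon, this is a good starting routine:

- Dilute a little sample to about 2 to 5 nM in folding buffer, keeping the magnesium in. You can leave the spare staples for a practice run, though they add some background.
- Glow discharge carbon-coated grids for about 30 to 45 seconds shortly before use, so that the drop spreads evenly.
- Apply 3 to 5 µL, leave it for one to two minutes, and blot from the edge without letting the grid dry completely.
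- Touch the grid to a drop of 2% uranyl formate or acetate and blot straight away. Stain on a second drop for about 30 seconds, blot again and air dry. Follow your lab's uranyl handling and waste rules.

Uranyl formate gives a finer grain but needs to be fresh or freshly thawed, while acetate keeps better and is perfectly adequate for seeing rods. Either way, spin the stain for a few minutes first and pipette from the top to avoid crystals.

With full-length M13, expect gently curved rods about 400 nm long and 6 to 8 nm wide. Find them at around 15,000 to 25,000 times magnification before zooming in. If the grid is sparse, let the sample adsorb longer, and if the rods are tangled together, dilute further. It is worth making two or three grids with different final blotting times, since stain thickness is the part that takes practice. The remaining sample can go in the fridge.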